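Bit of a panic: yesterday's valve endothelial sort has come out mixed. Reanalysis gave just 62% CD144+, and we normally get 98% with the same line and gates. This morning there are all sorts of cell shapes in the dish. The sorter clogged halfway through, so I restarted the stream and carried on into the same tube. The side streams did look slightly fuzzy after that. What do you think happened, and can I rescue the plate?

Most likely the clog or restart shifted the droplet breakoff, so the drop delay was wrong for the second half and you collected the wrong drops. Fuzzy side streams suggest the nozzle was still partly blocked, which can also spray unwanted cells into the tube. The plate is probably rescuable, but it needs repurifying before the mesenchymal cells take over.

Feed it today with your usual endothelial medium and look for cobblestone patches. Shapes are unreliable the morning after a sort, so give it two to four days, but act before confluence. Then harvest with Accutase, stain for CD144, CD31 and viability, and re-sort in purity mode, ideally with a 100 µm nozzle at about 20 psi. Replate fairly densely, around 20,000 to 30,000 cells per cm², since sparse endothelial cells tend to drift towards a mesenchymal state.

If numbers are low or the cells look fragile, CD144 magnetic beads are gentler and should work well from 62%, with a second column pass if needed. Either way, check purity, junctional CD144 and your usual valve markers after recovery. I'd start a backup differentiation now and use that for RNA-seq or EndMT assays, where leftover mesenchymal cells could pass for a result. If the rescued cells stay below about 95% or keep losing CD144, let them go.

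To confirm the cause, look at any saved stream settings for a breakoff change, and plot scatter and CD144 against time. A jump at the restart would mean the populations also moved relative to your gates, although a steady trace won't exclude a bad drop delay. Ask the facility to clean the nozzle before you go back.

Next time, filter through a 35 to 40 µm mesh just before loading. After any clog, get tight side streams, redo the drop delay and reanalyse a small test sort. Always switch to a fresh collection tube, so the good first half stays safe.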